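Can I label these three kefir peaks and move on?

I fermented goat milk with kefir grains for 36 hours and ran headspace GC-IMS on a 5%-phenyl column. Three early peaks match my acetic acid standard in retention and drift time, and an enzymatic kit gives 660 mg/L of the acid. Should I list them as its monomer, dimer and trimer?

Best answer: Not yet. IMS can miss acetic acid in fermented milk even at 700 mg/L, while ethyl acetate and diacetyl together can imitate all three peaks. Some labs resolve these compounds, so check yours by running each of the three standards separately.

Above all, measure a similar, low-yeast ferment assayed at 660 mg/L or more. If the peaks are absent, the acid probably isn't their source. Tentatively relabel those matching your aroma standards, and report the kit's acid value. Should diacetyl overlap the acid, try a drift tube near 120 °C or a polar column.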